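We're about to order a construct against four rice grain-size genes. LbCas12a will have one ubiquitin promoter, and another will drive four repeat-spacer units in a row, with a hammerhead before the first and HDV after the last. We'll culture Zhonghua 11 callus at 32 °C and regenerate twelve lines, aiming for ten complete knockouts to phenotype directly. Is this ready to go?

People often worry that plant culture is too cool for Cas12a, but 32 °C is warm enough. I'm more concerned that your plan needs almost perfect performance from a streamlined design, in which one component takes over work otherwise given to specialised parts. A substitution can be sound biochemically and still perform poorly, because efficiency belongs to the entire arrangement in its host.

You're relying on Cas12a alone to separate the guides, and on strong expression to carry editing to completion. In stable rice transformants, that layout can leave only a minority of lines biallelic at every site. Twelve lines might give you a few usable plants, and you could end up blaming perfectly good spacers.

Although Cas12a processes arrays, ribozymes around each guide can still matter. Nearly complete editing comes from having those and a dedicated Pol II cassette together, and neither is enough alone. Why remains unknown.

Keep both promoters, but change the order to four hammerhead-crRNA-HDV units, joined in tandem by Golden Gate. The evidence covers few guide sets, and other groups' results are mixed, so check the outcome yourself. If you'd like to keep the compact version in contention, compare the two with identical spacers and at least 30 independent lines each, since three lines can flatter a weak design. Confirm genotypes by amplicon sequencing, and choose by the proportion biallelic at all four sites.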